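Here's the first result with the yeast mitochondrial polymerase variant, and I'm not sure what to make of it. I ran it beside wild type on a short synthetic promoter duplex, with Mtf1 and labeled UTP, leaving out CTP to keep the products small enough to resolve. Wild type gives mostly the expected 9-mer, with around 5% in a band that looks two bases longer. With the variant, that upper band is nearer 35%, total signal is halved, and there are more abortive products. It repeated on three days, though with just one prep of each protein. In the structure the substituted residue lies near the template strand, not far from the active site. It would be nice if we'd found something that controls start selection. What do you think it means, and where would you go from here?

My first bet is readthrough of the missing-C stop, through misincorporation or CTP contamination, possibly from the variant prep. Slippage during initiation comes next, then a true upstream start, whose share could be anywhere from none to all of that band. The lower yield and extra abortives suggest impaired initial transcription but don't distinguish these.

- Check whether the next C falls at position 12, which would predict an 11-mer.
- Run both proteins with 3′-dCTP, starting around 100 µM. Readthrough should collapse into a 10-mer, whereas products with extra 5′ bases should stay two bases longer.
- If both bands persist, map their 5′ ends by primer extension on longer transcripts. Changing the bases just upstream helps separate templated starts from slippage. If the starts use different nucleotides, label with the normal start's γ-32P NTP, which marks readthrough and slippage products but not upstream starts.

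Before attributing this to the residue, repeat with fresh NTPs and a second prep of each protein, purified in parallel.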